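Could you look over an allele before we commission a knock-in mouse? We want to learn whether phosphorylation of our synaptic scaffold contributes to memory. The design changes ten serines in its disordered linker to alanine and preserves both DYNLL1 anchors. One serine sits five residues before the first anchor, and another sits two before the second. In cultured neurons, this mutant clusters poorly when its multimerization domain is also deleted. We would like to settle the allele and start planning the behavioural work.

Hold the order and restore those two serines. DYNLL1 grips beyond its anchors, so both alanines could weaken binding, with additive effects that your mouse would confound with lost phosphorylation.

Keep each anchor, at least five preceding residues, and a short downstream margin native. Test the two serines separately, alone and paired. Quantify binding and clustering for every construct in the deletion backbone, against parent and anchor-disabled controls. Direct weakening is only an inference, so also compare unphosphorylated wild-type and mutant fragments. Commission the eight-alanine allele if binding is preserved, remembering that it tests only those eight sites.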